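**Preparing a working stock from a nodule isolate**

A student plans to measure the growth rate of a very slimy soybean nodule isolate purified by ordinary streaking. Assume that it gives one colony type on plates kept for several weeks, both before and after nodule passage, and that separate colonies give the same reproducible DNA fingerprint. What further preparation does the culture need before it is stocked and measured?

The culture needs only routine handling. A hidden mixture becomes a concern when single colonies repeatedly yield two types, since distinct bacteria can accompany each other through streaking and through soybean nodules. This isolate gives just one type, even after time for slow growers to emerge and after passage through the plant, and its fingerprints agree. Slime alone is no evidence of a second organism. The student should pick a well-separated colony, grow and freeze a stock, and proceed with the growth measurements.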